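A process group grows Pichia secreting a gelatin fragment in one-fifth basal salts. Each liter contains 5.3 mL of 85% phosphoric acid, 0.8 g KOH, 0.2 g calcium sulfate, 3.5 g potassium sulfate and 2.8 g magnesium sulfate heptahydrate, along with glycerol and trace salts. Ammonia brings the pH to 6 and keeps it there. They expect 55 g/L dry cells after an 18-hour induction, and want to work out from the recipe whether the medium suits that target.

Follow the nitrogen into the vessel. Before inoculation, ammonia enters only to neutralize acid. At pH 5.5 to 6, each phosphoric acid molecule has given up about 1.1 protons. KOH takes some, and each remaining proton turns one ammonia into ammonium. In mM, therefore:

Ammonium ≈ 1.1 × phosphoric acid − KOH + ammonium from added salts.

This recipe gives 1.1 × 78 − 14, or about 70 mM, against 350 mM at full strength. That is 1 g of nitrogen per liter. Since dry cells are roughly 8% nitrogen, it corresponds to 12 g/L of the intended 55. Further ammonia arrives as the culture acidifies, but nothing in that loop guarantees a reserve.

With so little margin, proteolysis can set in suddenly and consume the entire product between daily samples. The loss is irreversible, so the last term of the equation must be supplied in advance.

1. Mix the listed ingredients and add 5 to 6 g/L ammonium chloride, then titrate with ammonia and inoculate. At 53.5 g/mol, this adds about 100 mM. Ammonium sulfate at 6 to 7 g/L matches the nitrogen but needs testing.
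2. Budget for about 12 mS/cm more initial conductivity, and dilute or diafilter before ion exchange. Lower the dose only if a comparison run leaves the product intact.
3. From the glycerol feed onward, assay ammonium and keep supernatant every few hours, supplementing early if ammonium heads toward zero. On reducing gels, a band that rises and then disappears means degradation.
4. Harvest when intact product peaks. If cleavage continues with plentiful ammonium, try less biomass and a shorter induction.

The balance follows from chemistry, but protease release through starvation is unproven, and the dose lacks controlled testing. Some clipping may remain. Denser, faster or longer cultures may need more ammonium, phosphate, potassium and magnesium.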